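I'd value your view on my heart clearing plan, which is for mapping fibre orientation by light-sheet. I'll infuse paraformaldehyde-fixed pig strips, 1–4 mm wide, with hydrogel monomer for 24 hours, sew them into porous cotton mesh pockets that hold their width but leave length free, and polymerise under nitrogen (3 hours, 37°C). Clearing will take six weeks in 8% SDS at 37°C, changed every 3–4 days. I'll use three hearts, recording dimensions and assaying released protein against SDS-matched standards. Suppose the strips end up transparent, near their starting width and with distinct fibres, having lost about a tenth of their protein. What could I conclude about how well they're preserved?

You could conclude that they're well preserved for mapping fibre orientation, with distinct fibres and roughly 90% of their protein retained.

Could the cotton hinder hydrogel bonding and let extra protein escape? I can't see it mattering. The monomer is already inside the tissue before the pocket goes on, and bonding occurs throughout the strip, whereas the porous mesh touches only its surface. Besides, any extra loss is already included in your measured tenth, which is modest after six weeks in SDS.

The steady width partly reflects the pocket's restraint, so use your recorded lengths and thicknesses to correct fibre angles for any uneven swelling. I'd go ahead with the plan.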